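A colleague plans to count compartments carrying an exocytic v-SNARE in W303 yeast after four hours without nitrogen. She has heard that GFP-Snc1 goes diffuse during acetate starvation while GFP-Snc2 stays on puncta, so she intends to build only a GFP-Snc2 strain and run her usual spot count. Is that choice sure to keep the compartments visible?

It is a sensible candidate, but success is not assured. The difference is known in BY4741-derived cells with N-terminal fusions under the weak SED5 promoter, over roughly two hours in acetate. There, GFP-Snc1 becomes diffuse in nearly every cell while GFP-Snc2 stays bright on a few enlarged puncta, so Snc1 alone gives the false impression that the compartments have gone. The cause is unknown, and her plan changes the strain, the stress and the duration.

She should build both fusions in W303, each with one N-terminal GFP, integrated at its own locus under the same weak promoter. She should image them with identical settings before and during nitrogen withdrawal, and count the cells with foci. Drs2-3xmCherry, a workable trans-Golgi marker in acetate, is worth trying to identify those foci. Should neither fusion keep any, she needs an immunoblot of fusion levels before concluding that the compartment is lost.

The plan should go ahead with both strains, and the matched comparison should decide which reporter she uses for the count.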